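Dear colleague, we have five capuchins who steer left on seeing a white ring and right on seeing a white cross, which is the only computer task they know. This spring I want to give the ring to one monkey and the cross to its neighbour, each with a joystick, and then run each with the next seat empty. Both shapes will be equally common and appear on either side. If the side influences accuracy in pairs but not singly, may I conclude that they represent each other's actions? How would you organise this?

Not from that contrast. Capuchins with this background push on almost every solo trial, scoring 50% on either side, so the effect has to vanish. Trained to withhold, they show it alone too.

Labs get differing results, so check your five's absolute solo accuracy and how often they withhold for each shape. I expect hardly any withholding. In that case, practise with central shapes, rewarding both correct pushes and correct waiting, with 5 s timeouts for errors. Then repeat the empty-seat test, and interpret the paired effect only once they hold back selectively there.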